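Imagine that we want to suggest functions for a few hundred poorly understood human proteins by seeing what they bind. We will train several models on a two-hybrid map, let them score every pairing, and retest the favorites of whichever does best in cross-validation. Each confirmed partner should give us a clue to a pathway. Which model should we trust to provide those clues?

Remember that a protein binding itself points you to no other pathway member. Yet a leading model can propose almost nothing but self-pairs, and many will confirm. Its score probably benefits from their being positive roughly forty times as often as other pairs, as they are in one human map. So count the self-pairs in each top list. Then grade the models twice, once on self-pairs and once with them removed from both candidates and held-out positives. Choose your model and your experiments from that second ranking, and build functional hypotheses on the partners that confirm.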